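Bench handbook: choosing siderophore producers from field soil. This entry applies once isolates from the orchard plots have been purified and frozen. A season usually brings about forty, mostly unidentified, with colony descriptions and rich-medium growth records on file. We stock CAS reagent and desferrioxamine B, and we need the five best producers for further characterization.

1. Wash precultures three times in saline and inoculate M9-type medium without added iron, because carried-over iron suppresses production.
2. **Give every isolate separate glucose (20 mM) and succinate flasks**, plus benzoate (5 mM) when practical. This matters most, because either main substrate can leave an excellent producer looking negative, and neither suits everything.
3. Try about 70 mM and 7 mM phosphate on several isolates, noting biomass and final pH. Keep the higher level if it yields more. Cutting phosphate protects the assay but may reduce titers to nearly a third.
4. Sample on days 3, 5 and 9, because peaks come at different times.
5. Dilute full-phosphate supernatants and blank fivefold with water to reduce interference, and further if outside the linear range. With reagent, diluted medium should match water. Use low phosphate if dilution hides weak producers.
6. Add CAS and read 630 nm once stable. Convert (blank − sample)/blank with desferrioxamine B standards in equally diluted medium, then multiply by the dilution factor.
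7. Order isolates by their best titer. Close values are ties, since the assay is semiquantitative.
8. Try another medium for poor growers and liquid negatives with CAS agar halos, because our recipes may not suit them.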